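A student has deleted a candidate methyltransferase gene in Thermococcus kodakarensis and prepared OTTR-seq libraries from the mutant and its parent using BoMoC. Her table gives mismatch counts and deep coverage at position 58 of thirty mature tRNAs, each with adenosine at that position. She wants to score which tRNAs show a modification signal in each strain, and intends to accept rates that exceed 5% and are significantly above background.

The observed rate, mismatches divided by coverage, combines modification-induced errors with the enzyme's background errors. More reads shrink sampling noise but leave background intact, so a cutoff must clear the background of the base being read. At G and C, that background often passes 5%, which is why those bases need 10%.

Every site here is an A, where background is lower and 5% is already suitable. She should proceed as intended, calling sites above 5% with adjusted p < 0.05 and comparing the two strains.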